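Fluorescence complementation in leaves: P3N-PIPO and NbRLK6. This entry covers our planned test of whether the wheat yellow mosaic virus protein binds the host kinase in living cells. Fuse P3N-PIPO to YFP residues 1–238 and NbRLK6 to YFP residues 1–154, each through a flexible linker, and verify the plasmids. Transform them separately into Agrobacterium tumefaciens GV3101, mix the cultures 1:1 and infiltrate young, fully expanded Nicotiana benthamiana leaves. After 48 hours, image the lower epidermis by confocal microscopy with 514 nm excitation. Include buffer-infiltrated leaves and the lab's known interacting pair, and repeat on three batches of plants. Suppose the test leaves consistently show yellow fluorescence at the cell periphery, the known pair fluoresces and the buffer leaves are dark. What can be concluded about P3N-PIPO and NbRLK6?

Complementation reports an interaction only when neither fusion can fluoresce alone. YFP is normally split into two dark fragments, such as residues 1–154 and 155–238, which assemble into a fluorescent protein when their partners bring them together.

The first thing to check is therefore whether either construct could give a signal by itself. The NbRLK6 fusion carries residues 1–154 and should be dark. The P3N-PIPO fusion, however, carries residues 1–238, which is the whole of YFP. It will fold and form its chromophore without any partner, so cells expressing it will be yellow whether or not NbRLK6 binds, or is even present. A peripheral signal is also what we would expect from this fusion alone, since P3N-PIPO is a movement protein associated with plasmodesmata and the cell boundary.

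The planned controls would not reveal this. Dark buffer leaves show that background fluorescence is low, and the known pair shows that infiltration and imaging work. Three batches of plants would reproduce the same partner-independent signal.

Check the plasmid sequence in case 1–238 is a recording error. If it is accurate, rebuild the P3N-PIPO fusion with residues 155–238. Infiltrating the present construct alone should confirm that it fluoresces unaided. In the repeat, test each fusion alone and with a noninteracting partner that carries the complementary fragment and occupies the same compartment, such as an unrelated membrane receptor kinase in place of NbRLK6. Confirm expression by immunoblot, and support any positive result with co-immunoprecipitation.

With the constructs as written, the fluorescence would show only that P3N-PIPO–YFP is expressed and located at the cell periphery. It would provide no evidence for or against binding to NbRLK6.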